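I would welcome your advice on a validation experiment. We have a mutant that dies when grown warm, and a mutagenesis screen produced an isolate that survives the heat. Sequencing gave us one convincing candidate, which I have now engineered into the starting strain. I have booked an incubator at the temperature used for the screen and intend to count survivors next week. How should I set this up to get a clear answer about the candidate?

Book some slightly cooler incubators too. Your isolate may survive through the candidate plus other variants, so the engineered strain could die at the screening temperature despite a real improvement. Even half a degree can expose that improvement.

First, cool the starting strain in 0.5°C steps until a few individuals survive. Then compare survival of the starting strain, engineered strain and isolate at each step from there to the screening temperature. Rescue limited to milder conditions establishes partial suppression. Abandon the candidate only if it fails there too and undoing it in the isolate leaves survival unchanged.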